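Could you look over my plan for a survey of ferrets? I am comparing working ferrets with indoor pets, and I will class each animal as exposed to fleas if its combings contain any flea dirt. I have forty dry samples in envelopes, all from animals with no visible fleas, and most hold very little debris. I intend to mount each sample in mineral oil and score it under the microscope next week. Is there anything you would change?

Keep half of every sample out of the oil for a wet-paper test. Your classification depends on single specks, which are readily overlooked on a slide but bleed into conspicuous rings when wetted. Microscopy alone could put many lightly exposed ferrets in the unexposed group.

Pick out the hair and any scabs, then split what remains. Sprinkle one share onto white blotting paper, give it three drops of water and wait ten minutes while it dries. Knock the debris off by tapping from behind, and look for reddish halos. Put the other share in liquid paraffin and cover the whole coverslip row by row at ×40 overall, with the condenser down and moderate light, seeking dark red commas or rounded grains. Count a ferret as positive if either share shows even one.

Check your notes for skin wounds whenever only the paper reacts. Paper's advantage comes from limited work in dogs, so keep both readings and tabulate their agreement. Expect some chance disagreement, since one speck can only enter one share.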